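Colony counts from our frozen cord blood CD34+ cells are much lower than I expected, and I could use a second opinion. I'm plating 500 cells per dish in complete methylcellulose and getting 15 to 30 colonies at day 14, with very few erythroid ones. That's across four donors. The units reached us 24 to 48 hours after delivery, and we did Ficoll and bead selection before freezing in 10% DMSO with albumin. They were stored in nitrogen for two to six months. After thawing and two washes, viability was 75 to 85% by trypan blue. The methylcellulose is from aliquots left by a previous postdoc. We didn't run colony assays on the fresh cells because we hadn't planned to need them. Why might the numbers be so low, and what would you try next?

I'd suspect the inherited methylcellulose first. Your cloning efficiency is 3 to 6%, whereas I'd expect roughly 15 to 30% or more, with plenty of erythroid colonies. Poor erythroid growth across four donors suggests degraded cytokines or a formulation without erythropoietin.

Next comes plating fewer healthy CD34+ cells than you think. Trypan blue misses early apoptosis, and bead purity can be poor with older cord blood. Third is progenitor damage from the processing delay or freezing and thawing.

Thaw one vial and compare the old medium with a new lot containing erythropoietin, at 250 and 500 cells per dish in duplicate. Include proven CD34+ cells if available, and check your sample by flow with CD34, CD45, 7-AAD and annexin V. Thaw the medium overnight in the fridge and mix thoroughly before aliquoting. Dispense 1.1 mL per 35 mm dish through a blunt needle, and incubate beside an open water dish, since drying also suppresses colonies.

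If new medium restores growth, discard the old aliquots. If purity is low, plate by viable CD34+ count and use a second column in future. If only the control cells grow well, try dropwise dilution after thawing and one gentle wash. If that doesn't help and you freeze in a passive container, log its cooling with a probe in a dummy vial, since the rate can differ from that advertised.

For the next unit, aim to process within 24 hours, cool at 1°C per minute, and plate some cells fresh to locate any remaining loss.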